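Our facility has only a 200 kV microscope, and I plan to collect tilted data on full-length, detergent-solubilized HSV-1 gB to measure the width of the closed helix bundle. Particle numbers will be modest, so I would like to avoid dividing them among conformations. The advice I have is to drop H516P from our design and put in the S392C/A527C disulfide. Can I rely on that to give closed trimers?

Yes. In full-length gB in detergent, S392C/A527C without any added proline gives a uniformly closed sample, with neither open nor postfusion particles detectable. That is a property of the protein, so it holds at your voltage and tilt. The price is a local distortion of the loop bearing residue 392, which you should not interpret as native.

Removing H516P is an essential part of the advice. That substitution traps the open, primed conformation, as does N511P, and you would end up measuring a kinked bundle under a cracked apex. Wild type is mostly closed, but you would lose around a fifth of your limited particles to other states.

Make the two cysteine substitutions in otherwise wild-type residues 31–904, with a signal peptide and an N-terminal 3×FLAG tag, and leave the tethering helix near 90–105 alone. Use Expi293F cells and a 2-hour extraction at 4°C in 1% DDM/CHS at pH 8.0. Keep reducing agents out of the buffers. Run your normal 3D cleanup, pool the good particles, and measure the bundle in that map.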